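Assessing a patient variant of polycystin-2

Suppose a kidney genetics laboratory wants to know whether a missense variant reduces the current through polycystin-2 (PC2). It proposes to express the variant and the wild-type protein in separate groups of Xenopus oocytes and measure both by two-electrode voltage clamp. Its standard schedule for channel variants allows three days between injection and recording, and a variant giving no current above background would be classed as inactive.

A silent variant is informative only when the normal channel gives a signal under the same conditions. Wild-type PC2 needs about a week to do so in shaken Xenopus oocytes. On days 3–5, even an adequate dose yields no detectable current, so the standard schedule could class a harmless variant, and the wild type itself, as inactive.

Building the variant into the gain-of-function mutant F604P is a tempting shortcut, but that channel is an unreliable model of the normal one. For example, polycystin-1 bearing an engineered signal peptide raises wild-type inward current and lowers the mutant's. This probably reflects the mutation, though the two are also used at different doses.

Begin instead by injecting 90 ng of wild-type or variant mRNA per oocyte, such as 50 nL at 1.8 µg/µL. Match the doses carefully, because day-7 wild-type current rises with dose over 30–120 ng. Inject a further group with water. For each construct, also co-inject some cells with the dominant-negative pore mutant D643K at a 1:1 mRNA ratio. Allow spares, and keep all groups shaking continuously for seven days. A customary starting condition is ND96 with antibiotic at 16–18 °C.

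For recording, use buffered 100 mM NaCl with no calcium added. From a holding potential of −50 mV, step for 400 ms to voltages between −100 and +100 mV, spaced 20 mV apart, and read the current as each step ends.

Establish the wild-type reference first. Its current must exceed that of equally old water controls and be suppressed by D643K, which leaves background intact. Current that resists suggests leak or endogenous channels. Genuine PC2 current is sustained during depolarization and rectifies slightly outward, while 100 mM KCl enlarges its inward component and makes the curve straighter.

The laboratory should therefore judge its variant on day 7, against a verified wild-type current from the same batch.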